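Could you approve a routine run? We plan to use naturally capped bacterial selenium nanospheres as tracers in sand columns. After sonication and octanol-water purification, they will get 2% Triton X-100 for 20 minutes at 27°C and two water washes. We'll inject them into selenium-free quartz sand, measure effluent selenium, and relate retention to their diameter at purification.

Background selenium would be most people's worry, but your sand has none.

Look instead at the surface treatment that falls between sizing and use. A wash can undermine a coating's ability to keep particles separate while removing very little of it. Your Triton step could thus send clusters into the column, where straining would make single spheres seem less mobile than they are.

Triton can aggregate these particles more than boiling 10% SDS, although it leaves more of their lipid-rich cap. Swapping to SDS won't assure you of the original size, as its effects conflict for unknown reasons. Experience differs between labs, so check before injecting.

Compare washed and untreated portions of three batches. Assay particle-bound lipid, protein and carbohydrate, and separately measure diameter, polydispersity and zeta potential. Inspect several electron microscope fields too, because light scattering misleads on very broad distributions. If the wash creates clusters, omit or replace it.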